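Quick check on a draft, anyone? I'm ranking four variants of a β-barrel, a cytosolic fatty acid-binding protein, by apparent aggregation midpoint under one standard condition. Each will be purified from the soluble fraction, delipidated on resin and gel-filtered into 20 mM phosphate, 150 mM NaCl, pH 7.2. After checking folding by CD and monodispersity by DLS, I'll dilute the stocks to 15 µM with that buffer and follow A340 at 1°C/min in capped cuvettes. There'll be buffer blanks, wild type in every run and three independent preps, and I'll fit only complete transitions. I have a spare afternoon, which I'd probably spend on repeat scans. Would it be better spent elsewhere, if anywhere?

Midpoint analysis comes from reversible unfolding, where the halfway temperature reflects an equilibrium. Turbidity doesn't meet that condition, because aggregation is usually irreversible and its apparent midpoint moves with concentration, heating rate and solvent. That would undermine a claim about folding free energy, but the stated aim is an apparent aggregation ranking under one condition. With every sample at 15 µM and 1°C/min in the same buffer, the measurement matches the claim.

For a fatty acid-binding protein, my first concern would be copurified lipid, since bound ligand stabilizes the barrel and variants could carry different amounts. The resin step addresses that, and independent preparations should expose erratic removal. The words β-barrel might also suggest trouble with detergents clouding on heating, but this is a soluble cytosolic protein with no need for them. CD and DLS cover the possibility of starting with misfolded material or appreciable aggregate.

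Does the condition stay constant during the ramp? Phosphate changes pH relatively little with temperature, the caps limit evaporation, and dilution into the gel-filtration buffer means different stock concentrations won't bring different amounts of salt or additives. The protein has essentially no intrinsic absorbance at 340 nm, so a rise above the blank can reasonably be read as scattering.

A variant might unfold without becoming turbid, or aggregate too late to reach a plateau. Fitting only complete transitions prevents an invented midpoint in either case, and the planned traces will make such behavior evident. Particle size can alter the signal's amplitude and shape, but that is part of what makes the midpoint apparent, and amplitudes aren't being ranked. A concentration series or a second heating rate would explore how general the order is, which goes beyond the question being asked.

What remains is whether neighboring variants differ by more than the scatter. Wild type in every run tracks drift, three preparations capture preparation variability, and further scans on fresh aliquots sharpen each estimate. I would spend the afternoon on the repeats you had in mind.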